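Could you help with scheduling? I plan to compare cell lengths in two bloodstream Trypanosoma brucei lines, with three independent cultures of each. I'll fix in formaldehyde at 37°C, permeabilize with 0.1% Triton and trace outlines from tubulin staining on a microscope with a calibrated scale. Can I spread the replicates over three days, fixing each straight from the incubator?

Most people would worry about daily changes in lamp brightness, but you are measuring calibrated lengths. I paused instead at sending an antibody into a densely coated, cross-linked specimen, since a probe misses whatever it cannot reach. Proteins can similarly fail to load onto nanoparticles, probably because surrounding polymer chains bury the attachment points.

That problem requires a target that remains shut away at staining time. Some proteins just under the trypanosome's variant surface glycoprotein seem to be such targets. Warm fixation probably seals the coat over them, Triton doesn't restore their staining, and the cells need chilling and washing before fixation at 0°C.

Your outlines come from tubulin, though, which stains in permeabilized cells fixed at either temperature. Go ahead over three days, processing one culture of each line side by side each day. Keep the fixation time constant and fix straight from the incubator.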